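**Background.** A damaged component can do more harm than an absent one, because its remains may interfere with everything else.

In embryos, altering a few bases of a gene-activating DNA element can shut off a reporter, while cutting away the entire surrounding stretch leaves it on. Different alterations can agree and still mislead, possibly because each disrupts the same assembly of proteins.

In bacteria, a signalling pair can look necessary because deleting either member impairs a trait. Delete the two together, however, and the trait may be normal. The suggested culprit is the unpartnered protein. In each example, only thorough removal exposes dispensability.

**Exercise.**

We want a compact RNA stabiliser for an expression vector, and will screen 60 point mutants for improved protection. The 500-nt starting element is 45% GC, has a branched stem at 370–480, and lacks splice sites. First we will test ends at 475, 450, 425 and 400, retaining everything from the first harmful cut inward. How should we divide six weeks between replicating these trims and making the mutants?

**Solution.** The schedule rests on a series that never gets rid of the structure it cuts into. Any harm done by the residue will recur in every replicate. These trims are like the altered bases and single knockouts, and the counterpart of the double knockout is missing. If stranded stem sequence disables the core, perhaps by mispairing, we would keep an oversized stabiliser and spend mutants on dispensable RNA.

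A run of inactive trims cannot fix the boundary, since shorter versions may work again. Use roughly the first three weeks for mapping, adding ends at 365, 358 and 350 and removal of the next domain. Continue until deeper cuts stay inactive, then choose the shortest reproducibly active version, even if it lies beyond failures. Confirm it at its intended position in the vector, where it may need flanking sequence. Only then design the 60 mutants, within that core.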